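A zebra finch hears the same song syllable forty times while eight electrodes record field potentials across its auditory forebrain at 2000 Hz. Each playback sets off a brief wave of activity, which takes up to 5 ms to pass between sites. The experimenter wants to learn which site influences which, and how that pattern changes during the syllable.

Each site receives delayed input from the others, so the voltages obey x(t) = Σ_r A_r(t)x(t−r) + noise. Spanning 5 ms takes ten lags. Because coupling evolves, let the coefficients follow a random walk. Tracking that hidden state gives the General Linear Kalman Filter, with one adaptation constant for drift and another for noise covariance.

Moving the lagged terms to the left and transforming to frequency gives A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Normalizing within receiver k yields the squared partial directed coherence from j, |A_kj|² / Σ_m |A_km|².

There are now 640 coefficients to track. One model updated from all playbacks adapts quickly, so at customary constants near 0.02 it also chases noise. It can reproduce the voltages closely while false links conceal the driver. Separate fits adapt more slowly, and averaging suppresses their errors.

It follows that we should filter each playback alone, with both constants at 0.02, and average the coherence afterward, expecting delayed peaks. Joint fitting would need downsampling or far smaller constants. These settings have little testing behind them, so confirm that nearby orders and constants preserve the network.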